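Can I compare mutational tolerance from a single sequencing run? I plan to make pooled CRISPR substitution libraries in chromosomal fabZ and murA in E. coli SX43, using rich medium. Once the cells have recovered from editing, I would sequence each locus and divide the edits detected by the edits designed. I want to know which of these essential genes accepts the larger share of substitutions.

Best answer: Sequencing only at recovery counts edits that will disappear with further growth. Early tolerance estimates therefore run higher than late ones, and because libraries lose different amounts, your order could change.

Keep that sample, but grow both libraries for about 15 more generations, by which time dropout largely levels off. Sequence again and report each drop. This endpoint is workable, though it has not been shown to judge viability more accurately, and it may remove viable slow growers. Base your comparison on detected over designed edits at that shared endpoint.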